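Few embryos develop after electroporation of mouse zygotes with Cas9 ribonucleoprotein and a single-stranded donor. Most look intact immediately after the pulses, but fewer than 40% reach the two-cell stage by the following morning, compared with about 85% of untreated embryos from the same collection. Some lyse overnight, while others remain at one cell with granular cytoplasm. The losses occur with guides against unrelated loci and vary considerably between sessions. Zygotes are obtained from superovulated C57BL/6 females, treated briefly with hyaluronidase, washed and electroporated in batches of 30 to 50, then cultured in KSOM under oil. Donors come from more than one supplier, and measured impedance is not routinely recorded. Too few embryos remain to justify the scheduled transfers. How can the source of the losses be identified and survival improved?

The likeliest cause is electrical injury from inconsistent pulse conditions, followed by donor toxicity and handling stress. Losses with unrelated guides argue against a locus effect.

Split one collection into five groups of about 20 to 25: untreated, handled without pulses, pulsed in buffer, pulsed with ribonucleoprotein, and pulsed with the complete mix. The step at which survival falls identifies the fix.

- If pulses alone kill, record impedance for every batch and keep it within the manufacturer's range by adjusting volume. Rinse embryos in Opti-MEM first and use a fresh drop each time, since evaporation and carryover alter conductivity. For a 1 mm gap, try 25 to 30 V with two to four 3 ms pulses.
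- If reagents are responsible, minimize glycerol and salt from the stocks. Try about 100 to 200 ng/µl each of Cas9 and short donor, using much less for long donors, and repurify the DNA if necessary.
- If handling is responsible, limit time in Opti-MEM to a few minutes, wash thoroughly and return embryos promptly to equilibrated KSOM.

Aim for at least 70 to 80% cleavage, then genotype blastocysts before rebooking transfers, since gentler settings can reduce editing. If survival stays poor, try another electrode or use pronuclear injection.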